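Dear student,

How much does the word "specific" promise? Plant pathologists have a PCR meant to recognise the fungus Verticillium dahliae, yet a similar fungus from the same crops, Gibellulopsis nigrescens, can give the same band. Nobody knows why, and it takes sequencing to correct the name. A test's exclusiveness extends only to the alternatives it has been tried against. Now to your proposal.

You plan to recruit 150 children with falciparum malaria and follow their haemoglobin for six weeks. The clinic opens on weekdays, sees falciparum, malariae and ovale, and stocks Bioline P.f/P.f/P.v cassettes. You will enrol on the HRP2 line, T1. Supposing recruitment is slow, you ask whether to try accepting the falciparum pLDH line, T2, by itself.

That would trust a single signal amid its target's relatives, any of which might be admitted under the wrong name. T2 is your PCR band, and malariae and ovale are your lookalike fungus, though the chemistry needn't be alike. T2 alone can be their usual result, probably because their pLDH shares antibody-binding sites with falciparum's. Since most falciparum already shows T1, your extra recruits could be mainly other species, whose recovery you would publish as falciparum's.

Instead, record these children as "malaria positive, species unresolved". Collect a dried blood spot, treat promptly under national guidelines with falciparum covered, and count them only if four-species PCR or expert microscopy confirms falciparum. Recall any with ovale to consider relapse prevention. Laboratories don't all find this cross-reaction, so compare your own cassettes with PCR. If few lone T2 lines prove to be falciparum, add a second clinic.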